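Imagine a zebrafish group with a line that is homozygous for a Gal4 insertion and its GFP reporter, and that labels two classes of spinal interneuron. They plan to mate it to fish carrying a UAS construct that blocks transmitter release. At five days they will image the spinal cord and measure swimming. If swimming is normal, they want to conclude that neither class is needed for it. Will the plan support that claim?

Notice that the expression pattern belongs to homozygotes, while the fish that swim in the test will carry one copy. The plan never establishes that both classes are silenced in those fish, so it cannot yet support the claim.

We know this trap from Drosophila. In third instars, one RRa-Gal4 driver-GFP chromosome labels essentially only the motor neuron aCC, and two copies add RP2. Results differ between labs even there, and for this fish line it is a risk to check.

So raise one-copy and two-copy fish together, image them at five days with identical settings, and count labeled cells of each class. If a class shows up mainly with two copies, use those fish to see it. But don't equate dark with unaffected, because expression could be weak or could have occurred earlier.

Most importantly, test whether transmission is blocked in each class in the genotype that will swim. If it isn't, try two driver copies first and test again. Call a class dispensable only after you have shown that it was silenced.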